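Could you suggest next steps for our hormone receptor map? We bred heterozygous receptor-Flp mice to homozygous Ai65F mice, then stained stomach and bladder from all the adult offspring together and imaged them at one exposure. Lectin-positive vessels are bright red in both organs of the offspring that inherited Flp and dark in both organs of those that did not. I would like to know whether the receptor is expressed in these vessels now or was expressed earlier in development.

Most people would start with in situ hybridization for the receptor in adult vessels, and that is the right move here. Red visceral vessels can mislead because Ai65F sometimes produces tdTomato in them without Flp. Your Flp-negative littermates, however, carry the same single reporter copy and have dark vessels in the same organs under the same conditions. You can proceed with the labeling as driver-dependent.

Probe adult stomach and bladder for the receptor transcript, together with endothelial and mural markers, and detect tdTomato in the same sections. Include the usual positive and negative control probes. Score both red and dark cells, keeping the organs separate. Divide double-positive cells by all red cells to learn how well the label predicts current expression, and by all transcript-positive cells to learn how much expression it captures.

Transcript in the red cells would support adult expression. If it is undetectable, probe embryonic and early postnatal tissue, since a brief period of Flp activity permanently marks a cell and its descendants. Finding transcript in the developing vessels would support the earlier origin.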